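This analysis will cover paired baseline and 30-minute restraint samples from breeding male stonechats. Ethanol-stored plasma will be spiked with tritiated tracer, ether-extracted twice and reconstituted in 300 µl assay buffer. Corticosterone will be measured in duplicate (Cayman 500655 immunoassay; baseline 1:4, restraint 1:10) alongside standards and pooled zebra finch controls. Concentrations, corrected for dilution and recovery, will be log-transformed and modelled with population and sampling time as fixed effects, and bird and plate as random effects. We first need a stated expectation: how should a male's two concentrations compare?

Capture activates the hypothalamic-pituitary-adrenal axis, but corticosterone must be synthesised before release, so plasma levels take roughly two to three minutes to start climbing. A prompt first bleed therefore approximates the undisturbed state, while the 30-minute sample captures a well-developed response. The immunoassay is competitive, so more hormone gives less colour, and the tracer measures how much steroid was recovered from each extraction.

Ethanol storage precipitates plasma proteins, which raises the question of losing hormone with them. However, corticosterone is stable and soluble in ethanol, both of a male's samples receive the same treatment, and extraction losses are corrected individually. Hiding the response would require a several-fold loss confined to the restraint samples, and nothing in this procedure would cause that.

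We therefore expect a male's restraint concentration to be clearly higher than his baseline, typically by several-fold. Rough songbird values are a few to ten ng/ml at baseline and a few tens of ng/ml after restraint. The greater dilution of restraint samples helps keep them on the standard curve, so the two will look more alike in the wells than after correction.

In the model, this should appear as a positive sampling-time effect, whose back-transformed coefficient estimates the restraint-to-baseline ratio. Males will vary in the size of the rise, but nearly all should show one.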